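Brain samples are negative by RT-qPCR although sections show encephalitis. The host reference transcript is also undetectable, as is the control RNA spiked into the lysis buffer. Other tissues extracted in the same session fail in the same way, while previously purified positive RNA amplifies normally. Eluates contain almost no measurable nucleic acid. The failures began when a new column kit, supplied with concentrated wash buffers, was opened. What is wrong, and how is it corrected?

Most likely, ethanol was never added to the new kit's wash buffer concentrates. RNA stays bound to silica only while the wash contains enough alcohol, so without it the RNA leaves in the flow-through. That explains the empty eluates and the loss of both host and spiked RNA across tissues, while the purified positive shows that the RT-qPCR works. The brain results are invalid and say nothing about infection.

Check the lids for a tick or date, and compare liquid levels with the expected volumes. Add the amount of 96 to 100% ethanol printed on each bottle that requires it, or isopropanol if specified, then mix and label. Avoid denatured alcohol. If some concentrate has been used, measure the remainder and scale the addition proportionally. If nobody knows what went in, start a fresh bottle.

If the washes were prepared, check whether someone used 70% ethanol or the wrong volume. Next, check that the alcohol needed for binding was added to the lysate, and that the buffers were used in the right order, especially if the protocol differs from the old kit's. A faulty column lot is the least likely cause.

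Before using more brain, extract spiked, expendable tissue with the suspect washes and with freshly prepared ones, adding the old kit if any remains. Recovery with fresh washes confirms the cause. If only the old kit works, change lots or use a phenol and guanidinium extraction, and contact the supplier.

Then re-extract everything processed since the kit was opened, using retained lysate or tissue stored at minus 80°C, because the existing eluates cannot be rescued. Brain is fatty, so keep to about 20 to 30 mg per standard mini column. Include an extraction blank, and accept negatives only when the spike and host reference return to their usual Ct ranges. If no frozen brain remains, try scrolls from the paraffin blocks with an FFPE kit and a short amplicon assay.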